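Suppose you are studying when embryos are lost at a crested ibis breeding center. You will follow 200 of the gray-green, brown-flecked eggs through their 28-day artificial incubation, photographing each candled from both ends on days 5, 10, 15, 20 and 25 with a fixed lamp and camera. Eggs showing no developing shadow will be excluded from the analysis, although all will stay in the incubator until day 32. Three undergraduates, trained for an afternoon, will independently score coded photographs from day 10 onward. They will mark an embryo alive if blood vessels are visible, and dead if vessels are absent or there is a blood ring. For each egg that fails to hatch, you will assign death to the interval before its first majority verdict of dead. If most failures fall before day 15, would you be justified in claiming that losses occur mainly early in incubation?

My scoring rule turns a failure to see vessels into a death, so I need to know how often a living embryo would fail to show them. Coding the photographs protects against expectation, and a fixed lamp and camera prevent drift. Three scorers will dilute individual slips. But all three see the same image, and if the vessels are invisible in it, they will agree on the wrong answer.

That is a serious possibility with these eggs. A gray-green shell absorbs and scatters much of the light, and brown flecks overlay the faint contrast of fine vessels. A broad embryonic shadow can remain visible when vessels are not, so an egg could qualify for my analysis and then be called dead while developing normally. Later, the growing embryo itself blocks much of the view.

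Using the first dead verdict pushes these errors toward earlier dates. Suppose every failed embryo really died after day 20, but living ones were misread 30% of the time. With independent errors on days 10 and 15, only 0.7 times 0.7, or 49%, would pass both inspections. I would place about half the deaths before day 15 when none occurred then. The 30% is only illustrative, but nothing in my plan shows that the real figure is small.

Excluding eggs without a shadow works the other way, since it discards very early deaths along with infertile eggs. I cannot assume that the two biases cancel. Keeping every egg until day 32 does give me a useful standard, though, because any egg that hatches was certainly alive in all its photographs.

I would not make the claim from these scores alone, although it could be true. I will apply the same blind rule to the eggs that hatch to see how many it declares dead by day 15, and open all unhatched eggs on day 32 to stage the embryos as far as decomposition allows. I will report mainly early loss only if those stages support it.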